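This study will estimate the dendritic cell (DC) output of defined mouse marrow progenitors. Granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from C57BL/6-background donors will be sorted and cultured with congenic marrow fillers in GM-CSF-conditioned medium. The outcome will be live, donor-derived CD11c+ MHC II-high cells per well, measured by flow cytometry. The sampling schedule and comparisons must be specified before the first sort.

Harvest dates will be assigned by starting population. MDP-derived DCs peak during the first week in these cultures, and GMP-derived DCs peak beyond the second. A single one-week endpoint would therefore understate GMP output, and an extension of two days would not correct it.

Each well of a 48-well plate will receive 500 progenitors and 50,000 fillers in DMEM-based medium containing 7% fetal bovine serum and 3% GM-CSF-conditioned medium. Half will be replaced with fresh GM-CSF medium every three to four days. The main yield estimate will come from day 7 for MDPs and day 21 for GMPs. Because the exact GMP peak day is not established, the latter will be reported as day 21 yield rather than maximum yield.

Both populations will also be sampled on the other date, so that phenotypic comparisons can separate origin from culture age. Origin will be assigned by CD45 allele, since older MDP-derived DCs appear to share CD32b expression with GMP-derived ones. GMP wells will continue to day 21 however sparse their DCs are at one week.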